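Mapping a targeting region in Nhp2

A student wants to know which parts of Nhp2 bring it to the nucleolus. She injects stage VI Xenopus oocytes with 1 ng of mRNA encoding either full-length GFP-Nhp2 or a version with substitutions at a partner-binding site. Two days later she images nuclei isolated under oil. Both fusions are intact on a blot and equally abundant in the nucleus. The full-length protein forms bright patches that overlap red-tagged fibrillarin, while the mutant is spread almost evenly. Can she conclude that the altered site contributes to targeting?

She can. The result that calls for caution in oocytes is a full-length protein that fails to accumulate. Oocyte nucleoli are assembled long before injection, so a true resident such as dyskerin can show no enrichment, probably because its binding sites are filled by molecules that seldom leave. Normal and mutant proteins then look alike, and the work should be tried in embryos, which keep building nucleoli.

Here, however, full-length Nhp2 forms bright nucleolar patches. Newly made protein evidently can join these nucleoli, so the mutant has an enrichment to lose. There is no reason to change systems.

She should finish the analysis in the usual way. In each unwashed nucleus, she subtracts background and divides nucleolar intensity by nucleoplasmic intensity. She then compares the constructs across oocytes, reading a ratio near or below one as no enrichment. To confirm that the mutant can still physically enter the compartment, she can fuse a red-tagged version to an anti-GFP nanobody and see whether GFP-fibrillarin recruits it.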